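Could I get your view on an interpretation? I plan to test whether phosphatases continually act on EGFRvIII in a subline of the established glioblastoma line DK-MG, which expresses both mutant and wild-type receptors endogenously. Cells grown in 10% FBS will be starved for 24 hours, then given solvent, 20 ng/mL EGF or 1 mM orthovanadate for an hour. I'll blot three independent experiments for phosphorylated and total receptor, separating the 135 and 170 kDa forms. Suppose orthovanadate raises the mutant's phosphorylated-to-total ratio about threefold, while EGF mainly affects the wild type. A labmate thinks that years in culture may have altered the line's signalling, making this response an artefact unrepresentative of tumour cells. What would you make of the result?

The interpretation rests on a balance between kinase and phosphatase activity. EGFRvIII signals without ligand and binds EGF poorly, so it should keep phosphorylating during starvation while EGF acts mainly on the 170 kDa receptor. If phosphate is continually removed from the mutant, blocking removal should raise its ratio, as supposed here.

Long culture can certainly change receptor abundance, phosphatase expression and downstream wiring, and so could alter the size of the response. To make it wholly an artefact, however, culture would have had to create phosphatase action on a receptor that escapes it in tumours. That is unlikely, because rapid dephosphorylation is a general feature of EGFR biology and the mutant retains the same cytoplasmic tail. Endogenous expression and the expected EGF response also indicate that the relevant machinery is intact.

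The treatment itself deserves a look. Orthovanadate at 1 mM also inhibits some ATPases and can promote oxidative stress, while an unadjusted alkaline stock can shift the pH of the medium. With a properly prepared stock, buffered medium and a one-hour exposure, these effects should be secondary, and oxidation would itself act largely by inhibiting tyrosine phosphatases. Broad inhibition may also activate other kinases that contribute some of the signal, but an already active receptor is the simplest source. Starvation and aqueous solvent are shared with the control, as are the lysis inhibitors, so none readily explains a threefold difference. Resolving the bands and normalising to total mutant receptor account for wild-type signal and changes in abundance.

The result is good evidence that phosphatases continually dephosphorylate EGFRvIII in these cells, holding it well below its attainable phosphorylation. The labmate's point limits extrapolation of the threefold figure to patients' tumours, which would need patient-derived material, but it does not undermine that conclusion.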